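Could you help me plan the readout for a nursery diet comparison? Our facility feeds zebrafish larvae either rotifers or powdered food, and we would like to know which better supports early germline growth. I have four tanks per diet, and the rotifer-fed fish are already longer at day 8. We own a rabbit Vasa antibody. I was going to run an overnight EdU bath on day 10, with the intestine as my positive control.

I would change the readout, because a glowing intestine cannot show that EdU works in germ cells. At this age they can multiply without labeling, so both diets might score zero. Not every lab finds this, so check a few well-fed wild types against their germ cell counts.

1. Fix larvae from every tank on day 10. Match ages closely and record lengths, since developmental stage strongly affects the result.
2. Pair your Vasa antibody with mouse anti-phospho-histone H3, a marker that needs no uptake. Detect it using an HRP secondary and fluorescent tyramide, with conditions set beforehand against a no-primary sample.
3. Collect complete gonad stacks, with planes at most 5 µm apart.
4. Call a germ cell positive when signal fills its nucleus. Together with amplification, this rule can make about half of them positive in normally growing fish, which is plenty for comparing diets.
5. Compare the percentage positive per gonad, treating tanks as replicates. Do not translate it into divisions per day.
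6. Count germ cells on days 8, 10, 12 and 14, and stain for cleaved caspase 3 to assess death. Counts may separate about two days after the staining does.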